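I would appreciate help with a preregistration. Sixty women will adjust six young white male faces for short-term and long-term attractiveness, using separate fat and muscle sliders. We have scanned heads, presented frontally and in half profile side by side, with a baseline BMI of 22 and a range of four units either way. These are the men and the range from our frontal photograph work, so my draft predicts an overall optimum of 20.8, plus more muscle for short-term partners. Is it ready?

Revise the overall optimum first. Keeping the men and slider range does not make a photographic value portable. Add about 1.4 units for your two-view scans, giving roughly 22.2, and drop the expectation of slimming. Label the figure approximate, since support comes from a single laboratory and few faces.

Then register this plan:

1. Include matched photographs, with every woman completing both formats in randomized blocks. Average the within-woman differences to estimate your offset.
2. Test scans and photographs against 22 individually. A combined mean could suggest a taste for leanness that only the photographs produce.
3. Test short-term minus long-term settings within each format, separately for fat and muscle, and include the interaction with format. Expect around half a unit more muscle for short-term partners and little change in fat. That contrast can survive even when absolute settings move.
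4. Inspect individual trials and confirm that women can see the transformations. Your revised prediction lies near the slider's center, which is also where indifferent answers would average.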